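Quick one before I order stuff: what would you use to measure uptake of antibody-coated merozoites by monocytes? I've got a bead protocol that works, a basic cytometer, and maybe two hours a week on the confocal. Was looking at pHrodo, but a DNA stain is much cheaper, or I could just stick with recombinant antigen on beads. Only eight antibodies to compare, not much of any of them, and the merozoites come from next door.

I'd use real merozoites with the cheap DNA stain, and spend the confocal time confirming that they're inside. That tests native antigen, and you probably don't need pHrodo for eight antibodies.

As a starting protocol:

- Ask next door for filtered, E64-derived merozoites with the hemozoin magnetically removed, since monocytes eat that too.
- Stain with ethidium bromide at about 10 µg/mL for 30 minutes, or SYBR Green, wash thoroughly and count with counting beads.
- Opsonize for 30 minutes in 20 to 30 µL, using fourfold dilutions from 10 µg/mL. Six points in duplicate take only about 1 µg of each antibody.
- Add around 50,000 monocytes or THP-1 cells at 5 to 10 merozoites per cell. Try 10 and 40 minutes at 37°C, then stop with cold buffer.
- Include immune IgG, isotype, no-antibody and cytochalasin D controls. Also give some cells the final wash supernatant to check for dye carryover.

Pilot with the control IgG before using your own antibodies, and compare all eight on one merozoite prep.

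Buy pHrodo if the confocal shows lots of surface sticking or the dye leaks, since it brightens in acidic phagosomes. Beads are better if merozoite supply is unreliable and all eight recognize your recombinant antigen, though you'd want to confirm the best two on parasites.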